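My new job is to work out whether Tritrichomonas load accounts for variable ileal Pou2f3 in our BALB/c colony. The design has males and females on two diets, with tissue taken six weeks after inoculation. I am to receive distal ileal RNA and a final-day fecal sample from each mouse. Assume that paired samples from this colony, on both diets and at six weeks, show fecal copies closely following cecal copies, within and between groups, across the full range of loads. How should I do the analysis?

The natural first move is to run qPCR on the feces and regress Pou2f3 on the result, and here that is sound.

I know when it would mislead me. Four weeks after C57BL/6J mice receive Tritrichomonas and Entamoeba muris together, cecal Tritrichomonas is lower than in single infection while fecal copies are not, and tuft transcripts follow the cecal value. That makes cecal contents the default for interpreting expression. But the paired samples I'm working from cover my colony, both diets and my endpoint, and in them feces follow the cecum closely. That is the check I would otherwise have asked for.

First, I'll match each fecal tube to its mouse's RNA, diet and sex. I'll suspend about 150 mg of sample in 1.5 mL of stool lysis buffer, bead-beat for 30 seconds, heat at 95°C for five minutes, and bead-beat once more before purifying the DNA.

Next, I'll prepare a standard from purified Tritrichomonas 18S ribosomal DNA amplicon. Its copies/µL equal (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). I'll dilute it from 10⁷ copies to one, run it alongside the samples, and report loads as copies rather than numbers of organisms.

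Then I'll measure Pou2f3 in the ileal RNA, plot it against each animal's fecal copies, and fit expression against load, diet and sex. One line through both diets would be consistent with load explaining the variation. A separation between diets at comparable loads would point to something more.

A change of strain, diet or endpoint, or the addition of a competitor, would call for fresh paired samples. This job involves none of those, so I'll use the fecal samples and request no extra mice.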